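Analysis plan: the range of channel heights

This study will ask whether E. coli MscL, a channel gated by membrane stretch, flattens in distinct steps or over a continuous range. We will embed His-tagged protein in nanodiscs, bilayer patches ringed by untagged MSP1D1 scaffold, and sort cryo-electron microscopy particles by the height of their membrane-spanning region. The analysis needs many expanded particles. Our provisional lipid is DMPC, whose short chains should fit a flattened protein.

Matching bilayer thickness to the desired shape is customary, but here it would leave us measuring closed channels. In nanodiscs, E. coli MscL remains closed with DMPC or DOPC. Long, saturated DSPC produces a spread of partly expanded shapes, with the best resolved about a third shorter across the membrane.

We will therefore assemble DSPC samples and DOPC controls. Channel, scaffold and detergent-solubilized lipid will be incubated at 1:1:80 by moles for 40 minutes at room temperature, treated with Bio-Beads overnight at 4 °C and purified on nickel resin.

Pilot side-view averages must show flattening in DSPC alone before full collection begins. Batches made warmer or with extra lipid must pass again. We will then classify particles and report heights relative to the control.

A reader asks, "Why would a longer lipid flatten it, and does the plan hinge on that?"

The mechanism is unsettled. DSPC might thin inside discs, or discs might retain too little of it and stretch the channel. Expansion occurs whichever is true, so we will proceed with DSPC and the pilot.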